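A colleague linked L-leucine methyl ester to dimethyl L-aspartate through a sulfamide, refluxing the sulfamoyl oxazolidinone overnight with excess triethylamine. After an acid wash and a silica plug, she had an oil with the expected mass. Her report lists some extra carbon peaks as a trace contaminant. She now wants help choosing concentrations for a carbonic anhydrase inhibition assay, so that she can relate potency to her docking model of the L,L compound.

A potency measured now could be credited to the L,L compound when it belongs to a mixture. Prolonged heating with base can scramble the α-centres, probably by reversible deprotonation. The resulting diastereomer has the same mass, survives acid washing and will probably pass through a plug with the product.

Before planning dilutions, she should see whether the extra peaks form close pairs with the α, β and carbonyl signals. She should then measure the ratio by HPLC, spiking in material made from D-leucine ester to prove that the diastereomers separate.

If it is a mixture, I recommend remaking it. Heat the aspartate ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride and no base, at 60 °C for 24 hours, trapping the acidic gases. Evaporate, extract into ether, filter and concentrate. Combine this sulfamoyl chloride with 1.1 equivalents of the leucine salt in ice-cold dichloromethane, add about 2.1 equivalents of triethylamine last, and allow 30 minutes at room temperature before workup.

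Evidence for the scrambling is limited, so measurement must decide. Either batch needs a diastereomer ratio and chiral HPLC before the assay.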